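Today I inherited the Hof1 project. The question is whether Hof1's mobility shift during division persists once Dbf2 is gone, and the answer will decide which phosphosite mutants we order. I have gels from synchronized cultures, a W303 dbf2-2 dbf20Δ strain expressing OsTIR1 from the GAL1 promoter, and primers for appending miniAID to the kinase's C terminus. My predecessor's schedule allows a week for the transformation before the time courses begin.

That schedule is missing a step. Dbf2-2 has no backup here, and tagging it would kill the cells before I added any inducer. Cutting three repeats down to one would leave them just as dead.

I'll cross in CDC14-TAB6-1 first and verify it by sequencing, since this dominant allele frees Cdc14 enough to rescue the tagged strain. Then I'll attach 3×miniAID at 25°C, confirm that dbf2-2 is still mutant, and check that galactose plus auxin blocks proliferation. All comparison lanes will carry the bypass, because Cdc14 could alter Hof1's shift.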